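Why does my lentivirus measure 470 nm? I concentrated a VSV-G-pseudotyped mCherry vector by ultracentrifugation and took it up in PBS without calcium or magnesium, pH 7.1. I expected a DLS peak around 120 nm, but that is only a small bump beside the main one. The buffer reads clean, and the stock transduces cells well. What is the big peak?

It is probably your vector sticking to itself. With little serum protein per virion, clusters near 400-500 nm are expected even in calcium-free PBS, and they can still transduce. Diluting with more PBS is unlikely to separate them. Instead, add serum in steps up to 10% at several vector dilutions, keeping the pH below 7.4. Divide the large peak's intensity by the free-virus peak's intensity. This ratio should fall as serum per virion rises. Because serum's own scattering also lowers it, check that the treated sample keeps its signal through a 0.2 µm filter.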